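A neuropathologist would naturally assume that an amyloid dye stains any amyloid plaque. Yet oligothiophene dyes that light up plaques in one inherited prion disease can leave the cores dark in another, possibly because the filaments fold differently.

Likewise, an antiserum raised against a bare stretch of protein can overlook copies carrying the fatty acid myristate nearby, perhaps because it hides the binding site. An abundant protein then looks scarce on a blot. Both detectors report an unfamiliar variant as missing.

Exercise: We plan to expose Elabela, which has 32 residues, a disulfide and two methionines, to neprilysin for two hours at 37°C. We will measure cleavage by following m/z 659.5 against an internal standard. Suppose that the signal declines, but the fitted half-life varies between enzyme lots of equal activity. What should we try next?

Solution: Here too, a selective detector is trusted with a total, so conversion will pass for disappearance. The mass window corresponds to the dye or antiserum, and oxidized Elabela to the overlooked variant. The half-lives may be too short, or wholly spurious.

Oxidized peptide is still uncleaved, and can approach half the total within two hours. Subtracting a no-enzyme control is unsafe because oxidation may vary with the enzyme preparation. Scan the first and last samples over m/z 300–1200, then monitor every full-length form found, checking 662.1 and 664.8. Add their areas to the unmodified area in each aliquot, normalize to the standard, and fit a half-life only if this sum declines.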